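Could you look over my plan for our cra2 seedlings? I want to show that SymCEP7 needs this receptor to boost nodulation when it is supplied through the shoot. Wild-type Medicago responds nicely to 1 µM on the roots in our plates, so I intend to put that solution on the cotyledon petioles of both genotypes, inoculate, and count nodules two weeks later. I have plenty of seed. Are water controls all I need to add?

Change the main treatment to 10 nM. At 1 µM on petioles, expect your wild type to nodulate later and less than its water control, leaving you no boost to test in the mutant. The shoot's promoting range is 10 pM to 10 nM, and even 100 nM loses the benefit. Roots probably need more because the endodermis keeps most of the peptide out of the vasculature.

First map the wild-type response in tenfold steps from 1 pM to 1 µM, testing each level against water with two-sided comparisons. Then run both genotypes with water or 10 nM, allowing about 24 plants per group.

Give four-day-old seedlings a 10 µl droplet at inoculation and replenish it daily for five days. Keep shoots and droplets off the agar. You can omit the two-day lead that roots require, but don't postpone dosing until the next morning.

Make an early count and another on day 14, then repeat the experiment. Promotion should occur only in the wild type, as should a rise in shoot miR2111 precursors after 48 hours.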